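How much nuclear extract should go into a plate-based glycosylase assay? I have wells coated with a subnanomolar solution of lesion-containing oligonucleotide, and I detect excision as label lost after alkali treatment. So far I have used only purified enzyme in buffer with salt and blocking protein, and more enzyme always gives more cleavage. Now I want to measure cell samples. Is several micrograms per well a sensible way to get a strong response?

Your trace of oligonucleotide would be almost the only DNA in a well full of DNA-binding proteins. They probably cover it, even with salt and blocker present, so expect weak cleavage that declines above roughly 0.5 µg of extract while purified standards behave normally. Include herring sperm DNA in samples and standards from the outset, beginning at 1 µg/ml. Titrate it at your highest load to the lowest concentration giving maximal cleavage without altering the standards. The threshold is only a rough guide, so dilute your extract and verify that calculated activity tracks protein.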